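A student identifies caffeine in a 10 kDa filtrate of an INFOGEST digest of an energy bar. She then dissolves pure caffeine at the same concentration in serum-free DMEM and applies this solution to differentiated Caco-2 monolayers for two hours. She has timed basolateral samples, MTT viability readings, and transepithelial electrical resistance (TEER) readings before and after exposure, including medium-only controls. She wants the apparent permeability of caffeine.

Appearance of a compound beneath a monolayer reflects normal epithelial transport only while the barrier is intact, and living cells do not guarantee an intact barrier.

**Question 1. When does sample preparation threaten this measurement, and does it here?**

The threat arises when intestinal digest touches the cells. A 10 kDa filtrate diluted 1:10 can sharply reduce TEER despite normal MTT, so such experiments call for a 3 kDa filter. Findings differ between laboratories, and anyone applying a digest should check it on their own monolayers. This student, however, applied pure caffeine in medium. Her digest only supplied a concentration, and none of its components reached the cells. She can analyze the experiment as it stands.

**Question 2. Which routine checks should she make?**

She should first confirm that starting resistance met her laboratory's acceptance limit. Next, she should correct for the disturbance caused by washing and handling:

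Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

She should then express MTT as a percentage of the medium-only control and accept the exposure if both measures reach 80%. These checks apply to pure compounds too.

**Question 3. How should she obtain the permeability?**

She should convert each basolateral concentration to a cumulative amount, adding back any caffeine removed in earlier samples. She then plots amount against time and fits the early linear portion, before the donor is appreciably depleted. The usual equation applies:

Papp = (dQ/dt) / (A × C0).

Here dQ/dt is the fitted slope, A is the insert area, and C0 is the starting apical concentration. Using nmol/s, cm², and nmol/cm³ gives cm/s. She should report the mean and spread across inserts as the permeability of caffeine in medium. Refiltering the digest would change nothing about this result.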